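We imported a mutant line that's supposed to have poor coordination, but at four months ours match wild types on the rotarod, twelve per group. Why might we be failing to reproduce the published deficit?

Most often the cause is a difference in protocol. Rod diameter, surface, acceleration and prior training all affect whether a mild deficit shows, and mice that cling and ride round can score as normal. Get the authors' exact method and count a full passive rotation as a fall. Look at your trials individually too, since the gap may be confined to the first attempts or emerge only with learning. If most mice reach the cutoff, make the task harder. Check and report any earlier rotarod sessions, as even a few, on another protocol and equal for both genotypes, may let mutants catch up through practice.

Next I'd suspect age or genetic background. Four months may be too early in your facility, and rederivation or crossing to another substrain can soften a phenotype. Compare age, sex, weight and zygosity with the published mice, and use littermate controls. If their controls were bred separately or their groups small, the published effect may be overstated, and twelve per group only reliably detects a difference of about 1.2 standard deviations.

It's also worth confirming the mutation in the tested animals from fresh biopsies, including repeat length if it's an expansion line.

I'd regenotype first, then film the same mice on 12 and 6 mm beams and count hindfoot slips blind. Extra slips would mean the phenotype is there and your rod is missing it. If they look normal, test a rotarod-naive group at six to eight months on the original protocol, and check for the line's reported pathology before breeding more.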